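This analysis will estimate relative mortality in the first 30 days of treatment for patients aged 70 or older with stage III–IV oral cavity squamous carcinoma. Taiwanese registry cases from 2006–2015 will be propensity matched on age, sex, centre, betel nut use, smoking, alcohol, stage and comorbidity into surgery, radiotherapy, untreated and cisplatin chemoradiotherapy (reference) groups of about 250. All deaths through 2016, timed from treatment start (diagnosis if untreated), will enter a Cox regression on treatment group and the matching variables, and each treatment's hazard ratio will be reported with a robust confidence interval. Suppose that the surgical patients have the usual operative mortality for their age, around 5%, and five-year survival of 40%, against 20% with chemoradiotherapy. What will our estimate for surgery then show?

An older patient undergoing oral cancer resection faces hours of anaesthesia and blood loss, followed by days at risk of airway obstruction, aspiration, infection and cardiac events. That danger subsides within weeks, and the survivor then benefits from having had the tumour removed. A chemoradiotherapy patient has a different course. At day 30, treatment is usually still under way, and much of the mortality from cumulative toxicity and persistent cancer lies ahead. The ratio of their hazards therefore changes with time and may well reverse.

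The proposed Cox model fits one hazard ratio to all deaths through 2016. Among 250 surgical patients, about 12 or 13 would die in the first month, against about 150 by five years. More than nine in ten of those deaths occur after the period of interest, so they dominate the estimate. As a rough guide, the ratio of five-year cumulative hazards is ln(0.40)/ln(0.20), or 0.57. By contrast, if 30-day mortality with chemoradiotherapy were 2–3%, an illustrative figure, the early relative risk for surgery would be about two. A robust confidence interval changes the standard error but cannot correct this mismatch.

Selection of fitter patients for surgery could also survive matching, since performance status and resectability are not included. That might shift the estimate appreciably, but even perfect matching would leave the timing problem intact.

The estimate will most likely be a hazard ratio of roughly 0.6, with an interval excluding one. It will reflect better long-term survival and would mislead if reported as lower 30-day mortality, which may actually be higher after surgery. Follow-up should be censored at day 30, or the treatment effect split at that point, and absolute 30-day risks reported. With only about a dozen early surgical deaths, that analysis will support few covariates and give a wide interval.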